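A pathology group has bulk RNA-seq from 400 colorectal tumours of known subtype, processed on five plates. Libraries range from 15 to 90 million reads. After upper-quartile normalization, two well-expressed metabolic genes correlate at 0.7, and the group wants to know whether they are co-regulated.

The sixfold spread in library size matters, because many genes' counts do not rise proportionally with it.

Let L be log library size from filtered raw counts. Write a gene's log count as a + bL + e, with e independent of L. Scaling subtracts approximately L, leaving a + (b−1)L + e. Two genes therefore acquire the extra covariance (bA−1)(bB−1)Var(L). This can manufacture or cancel a strong correlation, and neither plate uniformity nor a clean PCA excludes it.

The decisive test follows directly. Calculate each normalized gene's Spearman correlation with L. Absent dependence, about 95% fall within ±2/√400 = ±0.1, so inspect both tails. Plot both metabolic genes against L, and compare rAB with the partial correlation (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. Negligible dependence justifies ordinary scaling.

Otherwise each gene needs its own coefficient. RUV-III models the sample-by-gene log raw counts as Y = biology + Wα + noise.

1. Differences between biologically similar samples isolate Wα. Within each subtype and plate having at least 12 tumours, average the three largest libraries and, separately, the three smallest. These pseudo-samples form a set. Build analogous sets across plates or purity extremes if that variation is unwanted.
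2. Subtracting each set's mean cancels shared biology. The top k right singular vectors of the resulting matrix become the rows of α.
3. Control genes, initially housekeeping genes, should carry unwanted variation but little biology. Their centred columns thus satisfy Yc ≈ Wαc, and least squares gives W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
4. Correlate genes in Y − Wα, using the smallest k that removes the dependence while preserving subtypes and known co-expression.

Without usable groups, regress each gene on L, which has not been shown to be worse. Both corrections can erase biology confounded with L. Examine cell composition separately, and confirm the pair on another platform.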